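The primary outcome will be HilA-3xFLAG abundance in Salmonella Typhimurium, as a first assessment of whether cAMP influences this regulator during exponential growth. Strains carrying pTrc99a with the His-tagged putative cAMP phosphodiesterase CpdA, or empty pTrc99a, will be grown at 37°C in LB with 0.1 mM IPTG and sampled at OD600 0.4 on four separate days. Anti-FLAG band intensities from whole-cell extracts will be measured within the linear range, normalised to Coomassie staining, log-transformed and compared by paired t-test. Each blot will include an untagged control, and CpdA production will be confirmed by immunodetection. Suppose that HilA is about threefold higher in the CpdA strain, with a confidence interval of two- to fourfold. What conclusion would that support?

An interval of two- to fourfold across four independent days excludes no change and is well beyond ordinary loading error. The untagged control identifies the band, and the empty-vector strain shares the plasmid backbone, IPTG exposure and sampling density.

CpdA could in principle act through the burden of overproduction or through another substrate. For burden to explain the result, it would have to triple HilA relative to total protein. Diverting resources into an extra protein tends to lower the share of other proteins, and a growth defect severe enough to reprogramme the cells would be obvious while growing cultures to OD600 0.4. An alternative substrate would have to be both appreciably depleted and a strong regulator of HilA. By comparison, cAMP is the established substrate of the closely related E. coli enzyme and controls many genes through CRP. Neither alternative is likely enough to alter the reading of a first assessment.

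Because CpdA is expected to lower cAMP, an increase in HilA points to negative regulation. Protein abundance will not show whether the effect is direct or passes through upstream regulators such as HilD. Measuring cAMP and examining cyaA and crp mutants would be the natural next stage.

The result would therefore support the conclusion that CpdA overproduction raises HilA about threefold, most likely by depleting cAMP, and that cAMP normally helps keep HilA low during exponential growth in LB.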